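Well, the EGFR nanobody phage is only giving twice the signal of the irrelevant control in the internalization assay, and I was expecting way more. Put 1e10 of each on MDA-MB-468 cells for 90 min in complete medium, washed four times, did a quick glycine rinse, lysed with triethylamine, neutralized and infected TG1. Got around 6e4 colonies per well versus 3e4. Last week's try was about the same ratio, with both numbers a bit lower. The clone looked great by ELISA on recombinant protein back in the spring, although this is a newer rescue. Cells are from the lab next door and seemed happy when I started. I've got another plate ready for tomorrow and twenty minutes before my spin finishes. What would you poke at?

I'd suspect poor display in the new rescue, since titer says nothing about nanobody display.

1. Coat EGFR and blank wells now. Tomorrow, run phage ELISA dilutions of the new rescue, control and any spring stock. If binding has dropped, check the insert by colony PCR and rescue from verified stock, removing glucose after helper infection.
2. Check the borrowed cells with an EGFR antibody. MDA-MB-468 should be very bright.
3. Reduce background tomorrow with BSA blocking, eight washes, three five-minute glycine strips and trypsinization into fresh tubes before lysis.

Add 4°C wells with and without stripping. Good unstripped enrichment points to an uptake or recovery problem, so try 30 minutes at 37°C to limit degradation. No enrichment despite good ELISA and EGFR staining suggests an inaccessible epitope.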